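When does a mild phenotype mean that the tool missed? The mouse line TgHoxa3-Cre supposedly deletes genes throughout hindbrain segments five and six, but spares the rear of six. Neurons born there stay normal, so mutants look milder. Any intervention is undervalued when untouched cells go on working.

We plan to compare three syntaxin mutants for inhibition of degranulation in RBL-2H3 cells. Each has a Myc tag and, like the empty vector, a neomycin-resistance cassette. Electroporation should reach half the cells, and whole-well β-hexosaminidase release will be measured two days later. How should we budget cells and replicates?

Here too, coverage is partial while the outcome reflects everyone, so differences contract.

| Hindbrain | Culture |
|---|---|
| Cre driver | Electroporation |
| Spared neurons | Untransfected cells |
| Preserved function | Normal secretion |
| Gene seems less important | Mutant seems inactive |

Halving an effect roughly quadruples the replicates needed at the same noise, so a budget based on the full effect could miss an inhibitor.

The mouse needs another driver, whereas a culture can be cleared of escapers. Just one day of G418 can enrich these cells from about half to nearly 90% positive, with no wait for stable lines. Budget for it as follows.

- Prepare at least twice the usual cells, expecting roughly 60% of the normal yield if transfectants are unharmed.
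- Give every group, including the empty vector, 0.6 mg/ml G418 from 24 to 48 hours.
- Wash and assay equal viable numbers.
- Set the number of independent electroporations from the variability in a selected pilot.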